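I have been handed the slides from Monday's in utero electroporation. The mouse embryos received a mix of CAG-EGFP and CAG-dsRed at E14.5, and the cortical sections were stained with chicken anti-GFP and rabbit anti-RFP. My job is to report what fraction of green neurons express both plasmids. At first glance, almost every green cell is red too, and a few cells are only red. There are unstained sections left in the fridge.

I can't count yet. Some rabbit anti-RFP antibodies also recognize EGFP, which would give this very picture even with little co-expression. The red-only cells don't help, since they would appear either way. I don't know whether ours does this, so I'll stain EGFP-only sections with all the antibodies and image them identically. If those cells stay red-negative, I can count. If they turn red only when anti-RFP is included, I'll replace it and retest. Lacking that tissue, I'll image native dsRed in the spare sections without anti-RFP, accepting that I may miss dim cells.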